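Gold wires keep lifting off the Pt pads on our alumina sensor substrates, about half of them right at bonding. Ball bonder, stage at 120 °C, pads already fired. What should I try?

Try cleaner pads and more heat first. Lifting at bonding means the weld never formed, and 120 °C is cool for gold on fired platinum. Work through these, with about 20 bonds per trial:

1. Rinse in acetone and isopropanol, plasma clean in argon or oxygen for a few minutes, and bond promptly. Protect any sensing film.
2. Raise the stage to 150 °C, then towards 200 °C if the parts allow. Clamp firmly and let the alumina warm through, since any movement wastes ultrasonic energy.
3. Increase ultrasonic power in roughly 10% steps, then adjust force and time. Aim for a bonded ball about three wire diameters across, and replace a worn capillary.
4. Inspect the pads. Fired platinum can be rough, porous or glassy. Burnish one gently with a fibreglass pen and clean it. If that one bonds, the surface is your problem.

Check which end lifts, too. If it is the stitch, place a gold bump first and stitch onto that. Pull test a few, looking for wire breaks instead of lifts, at above roughly 3 gf for 25 µm wire.

If yield stays poor, print and fire bondable gold over the pads. For a small batch, gap welding or attaching wires with fired gold paste also works.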